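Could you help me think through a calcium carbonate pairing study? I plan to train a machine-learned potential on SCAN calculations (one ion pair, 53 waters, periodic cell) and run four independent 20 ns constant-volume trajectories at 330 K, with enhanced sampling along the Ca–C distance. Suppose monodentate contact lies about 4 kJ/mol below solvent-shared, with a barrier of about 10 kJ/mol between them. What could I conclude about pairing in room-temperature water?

Let's follow the ion pair from the electronic structure to the final number. SCAN makes water somewhat too structured and sluggish, and running at 330 K is a common way to bring it closer to real room-temperature water. The potential inherits that behaviour, provided its training covers the contact, barrier and solvent-shared configurations.

Could the extra 30 K still reorder the states? Making contact releases coordinated water, so we expect an entropy difference, perhaps roughly 20–50 J/mol/K. That shifts the gap by about 0.6–1.5 kJ/mol. Erasing 4 kJ/mol would take around 130 J/mol/K, which is implausibly large for this small rearrangement. Since the warming also partly offsets SCAN's error, temperature is unlikely to change our reading.

Next we ask where the pair can go. Our cell is about 12 Å across, so the radial profile is useful only to about 6 Å. That accommodates contact at roughly 3–3.5 Å and, more narrowly, solvent-shared pairing near 5 Å, but leaves out free ions. Periodic images may shift the gap somewhat, and we have no dissociated reference for an association constant.

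Finally, we project everything onto Ca–C distance, leaving water exchange around calcium hidden. That exchange takes roughly tens to hundreds of picoseconds, so 20 ns per run should average over it. The populations should survive this projection, although the barrier need not be the full kinetic bottleneck.

We can reasonably conclude that this model predicts a modest preference for monodentate contact over solvent-shared pairing in room-temperature water, with both present and readily interconverting. The 4 kJ/mol gap corresponds to roughly four or five to one, with exact populations obtained by integrating the basins, and the barrier is only about 4 kT. We should report it as SCAN at 330 K approximating ambient water, allow a few kJ/mol of model uncertainty, and claim neither an absolute binding free energy nor a precise rate.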